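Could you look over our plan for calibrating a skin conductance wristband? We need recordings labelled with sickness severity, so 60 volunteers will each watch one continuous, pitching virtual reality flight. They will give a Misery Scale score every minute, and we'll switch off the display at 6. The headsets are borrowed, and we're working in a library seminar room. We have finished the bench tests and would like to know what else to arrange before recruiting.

Change your cutoff first, because that room and those headsets make vomiting hard to accept. With sustained physical motion, mild nausea sometimes gives way to vomiting inside half a minute, so the gap from 6 to 10 is an unreliable buffer. Virtual flight may differ, but I wouldn't assume it is gentler.

End the flight once anyone reports at least 5, or at least 4 if you can sacrifice more labels. This is a sensible but unverified safeguard. Ask for changes as they happen, and grant no extra time for a flat trace.

If the wristband needs nausea labels, keep 6, move somewhere washable and warn volunteers explicitly. Borrowing the tentative 6–25% single-session range from physical motion, 60 × risk suggests about 4 to 15 people retching or vomiting. Equip yourselves for 15.

Then find your own rate with a preliminary batch. Continue observing after the headsets come off, or you will miss late episodes, and reduce the cutoff if needed. An incident-free batch of n only bounds the risk at roughly 3/n.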